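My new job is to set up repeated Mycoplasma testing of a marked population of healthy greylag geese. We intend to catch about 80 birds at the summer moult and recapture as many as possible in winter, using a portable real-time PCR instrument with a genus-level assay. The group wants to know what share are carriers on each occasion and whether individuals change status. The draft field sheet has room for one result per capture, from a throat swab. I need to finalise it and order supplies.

Everything we want depends on what a negative means. If the swab usually misses carriers, our carriage figure will be too low, and an occasional lucky detection will look like a bird acquiring the organism and then losing it. The portable instrument cannot help with DNA that never reaches the tube.

There is good reason to worry about the throat. Among healthy white-fronted and taiga bean geese swabbed after a hunt, most are positive at the cloaca, and throat swabs pick up almost none of those birds. For such geese I would simply order cloacal swabs. Ours will be alive, though, and caught partly in summer, and the case for the cloaca is shakier in greylags. I should let our own birds decide.

First, I will take a throat swab and a cloacal swab from each of the first 15–20 geese, in separate tubes labelled with ring number and site.

Second, both will get the same extraction and genus assay, with the same rule for calling a positive. Each run needs a positive control, a blank and a check for inhibition.

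Third, I will sort the birds into positive at both sites, cloaca only, throat only and neither. The two single-site counts tell me what dropping either swab would cost.

Fourth, if the cloaca turns up carriers and the throat adds few or none, I will finish that catch with cloacal swabs. If the throat adds more than that, or the cloaca finds nothing, both swabs stay.

Fifth, I will repeat the check at the start of the winter catch, since the summer answer might not last. When I compare occasions, I will use only sites sampled on both, so that a change in swabbing cannot pass for a change in the bird. The report will describe detected carriage.

The field sheet gets two result columns, and I will order enough swabs to cover both sites at every capture.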